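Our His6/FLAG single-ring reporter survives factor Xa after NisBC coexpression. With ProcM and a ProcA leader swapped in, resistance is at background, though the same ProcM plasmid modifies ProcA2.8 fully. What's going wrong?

Most likely the FLAG tag is stopping ProcM from forming the ring. Full modification of ProcA2.8 shows that the enzyme works, but tags on the core are part of its substrate. FLAG can suit NisBC yet block ProcM, possibly because of its dense, acidic charge.

Replace FLAG with the more neutral HA tag, keeping His6, the leader and the ring unchanged. Assay both versions side by side, each with a no-ProcM control. If resistance returns, check that it falls to background when either ring-forming residue is changed to Ala.

If HA doesn't help, run intact LC-MS on the undigested reporter, with and without TCEP and NEM treatment, using the NisBC product as a control. Dehydration removes 18 Da, and a free cysteine gains 125 Da with NEM. The possibilities, likeliest first, are these:

1. If there is no water loss, ProcM isn't dehydrating the site. Its flanking residues or distance from the leader may be unsuitable. Move the tag away with a short neutral spacer lacking Ser, Thr and Cys, and restore the first few native core residues after the leader. Check that you have the complete ProcA leader, and if His6 lies between leader and core, move it to the N-terminus.

2. If water is lost but NEM still adds, cyclization is failing. Try a few ring sizes, or put the Xa site within a native ProcA2.8 ring, keeping its Cys and Ser positions and orientation. Longer expression at 18 °C may help a slow closure. A +307 Da species indicates that glutathione has captured the dehydro residue.

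3. If water is lost and NEM doesn't add, a ring has formed but isn't protecting the reporter. ProcM may have used another Ser or Thr, leaving the Xa site outside it, or Xa may be cutting at a secondary site in the new leader or linker. Map the digest fragments and remove the offending site.

If the reporter is already truncated before digestion, address host proteolysis first. Otherwise, my fallback would be to rebuild on ProcA2.8, adding His6, HA and the Xa site one at a time and checking each by MS.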